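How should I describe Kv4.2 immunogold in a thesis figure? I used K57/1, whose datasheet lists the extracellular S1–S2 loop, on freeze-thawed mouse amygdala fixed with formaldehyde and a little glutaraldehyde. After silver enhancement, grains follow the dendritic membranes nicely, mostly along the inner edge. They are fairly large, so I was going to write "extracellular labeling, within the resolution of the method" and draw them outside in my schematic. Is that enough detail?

Each grain grows around gold tethered to the binding site by antibodies, so it can land some distance from that site. Oblique sectioning adds uncertainty. Those effects can displace individual grains, but they don't justify moving a consistent pattern across the membrane.

Your pattern is the expected one for K57/1 in fixed rodent amygdala. It also gives peroxidase product inside dendrites and labels the protoplasmic face of replicas, neither of which grain size explains. The evidence is limited and descriptive, so verify it in your material.

Count inner and outer grains wherever the bilayer is clearly cut across. Stain companion sections for the intracellular Kv4.2 C-terminus and compare side and distribution. Put knockout sections through the same protocol, and confirm the compartment with peroxidase or by examining both replica faces.

If the patterns agree and the knockout loses the label, write: "K57/1, raised against the extracellular S1–S2 loop, predominantly labeled the cytoplasmic side." Draw the grains inside and mark the predicted epitope separately. The reason for the mismatch is unknown, so avoid claims about native topology or binding to live cells.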